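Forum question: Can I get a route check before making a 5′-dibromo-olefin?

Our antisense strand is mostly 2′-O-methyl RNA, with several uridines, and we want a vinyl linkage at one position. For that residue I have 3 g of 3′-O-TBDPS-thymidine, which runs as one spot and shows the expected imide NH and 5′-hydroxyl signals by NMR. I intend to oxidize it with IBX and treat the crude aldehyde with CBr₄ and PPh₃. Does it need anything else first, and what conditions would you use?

Best answer: Go ahead with the oxidation and olefination as planned, leaving the base unprotected.

An extra step is needed when the nucleoside being oxidized is 2′-O-methyluridine or 2′-deoxy-2′-fluorouridine. Those can turn mostly into a polar dead-end product, possibly because their sugar pucker lets the uracil react with the 5′-aldehyde. They should be benzoylated at N3 before the 5′-hydroxyl is freed. Your substrate is a thymidine, which goes through this chemistry with its NH intact. The modified uridines elsewhere in your strand are never in this flask, so protecting the base would only cost time and material.

1. Take a small portion first, as you would for any new preparation. Heat it with 2.5 equivalents of IBX in acetonitrile for two hours in an 85 °C bath, behind a shield.
2. Chill the suspension, filter off the solids and concentrate. Coevaporate with dry acetonitrile and keep the aldehyde crude.
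3. In another flask, stir 2 equivalents of CBr₄ with 4 equivalents of PPh₃ in dichloromethane at 0 °C for 30 minutes.
4. Add a solution of the aldehyde dropwise, then stir at room temperature for two hours.
5. Carry out an aqueous workup, precipitate the phosphine oxide in cold ether, and purify the filtrate on a column with hexane and ethyl acetate.
6. Look for a new vinyl doublet in the proton spectrum and the 1:2:1 pattern of a dibromide in the mass spectrum. The imide NH should still be there.

Once that portion checks out, run the rest the same way. Revisit the route only if you move the linkage so that a different nucleoside has to supply the aldehyde.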